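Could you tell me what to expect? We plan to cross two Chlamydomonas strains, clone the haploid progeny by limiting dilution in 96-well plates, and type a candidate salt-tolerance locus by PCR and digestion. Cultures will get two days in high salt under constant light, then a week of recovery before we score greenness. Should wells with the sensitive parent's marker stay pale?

Dominance is the usual concern in a cross, but haploid progeny have no second allele to mask the first. I would look instead at calling each well a clone on the strength of a dilution and one marker. Such cultures sometimes have several founders, and a coarse test may report only the commonest. When the readout allows regrowth, an overlooked minority can determine the result.

If your locus matters, pure sensitive wells should be pale. But a few tolerant cells could turn one green within the week, and you would wrongly count it as evidence against the locus.

I can't say how often that happens in algae. Influenza reassortants cloned by dilution and typed by digest can contain both parental versions of a segment, plainly enough for routine sequencing to see, probably through multiple founders. Additional mutations are common in them as well.

Before interpreting colour, sequence the locus from the cultures you actually test and from both parents, inspecting the raw traces for paired peaks and new changes. Since regrowth can reveal cells too rare for Sanger sequencing, also streak the unexposed cultures to single colonies, then retype and retest several from each. Accept the link if tolerance follows the allele in purified progeny from separate zygotes.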